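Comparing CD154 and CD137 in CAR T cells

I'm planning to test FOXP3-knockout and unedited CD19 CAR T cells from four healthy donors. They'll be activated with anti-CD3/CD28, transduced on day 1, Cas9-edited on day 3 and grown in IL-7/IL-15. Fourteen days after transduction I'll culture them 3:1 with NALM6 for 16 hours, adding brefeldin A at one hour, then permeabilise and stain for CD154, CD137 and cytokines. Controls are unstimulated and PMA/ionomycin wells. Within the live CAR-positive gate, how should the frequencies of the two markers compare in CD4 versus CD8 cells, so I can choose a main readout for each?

CD154 is induced preferentially in CD4 cells, whereas CD137 is induced in both subsets and is usually especially strong in CD8 cells. The question is whether this assay would distort that pattern.

Brefeldin A added at one hour prevents most newly made CD154 and CD137 from reaching the surface. That would undermine surface staining, but these cells are stained after permeabilisation, so the retained protein remains detectable. Trapping also helps preserve the otherwise transient CD154 signal.

NALM6 could stimulate some cells through alloreactive T cell receptors. To alter the comparison, that response would have to rival CAR activation. Alloreactive cells are typically a few percent at most in an overnight assay, against roughly tens of percent responding through the CAR. CAR-negative cells in the same well provide a useful check.

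CD154 should therefore be much more frequent in CD4 than CD8 cells. CD137 should appear in both, probably at a similar or higher frequency in CD8 cells, where it should clearly exceed CD154. FOXP3 knockout is unlikely to reverse this. Use CD154 as the main CD4 readout and CD137 as the main CD8 readout, staining both after permeabilisation and subtracting each product's unstimulated background.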